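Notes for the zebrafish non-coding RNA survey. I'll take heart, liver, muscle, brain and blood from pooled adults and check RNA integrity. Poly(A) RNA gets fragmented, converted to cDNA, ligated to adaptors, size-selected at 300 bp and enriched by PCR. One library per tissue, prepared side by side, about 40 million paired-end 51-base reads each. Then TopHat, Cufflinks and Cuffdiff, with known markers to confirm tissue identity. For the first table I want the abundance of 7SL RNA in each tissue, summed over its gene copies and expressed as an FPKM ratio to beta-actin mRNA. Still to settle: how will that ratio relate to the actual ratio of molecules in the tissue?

Poly(A) selection captures RNA by pairing its tail with oligo(dT), and FPKM describes only what gets through that step into the library. Beta-actin mRNA is polyadenylated and is captured efficiently. 7SL, the roughly 300-nucleotide RNA of the signal recognition particle, is made by RNA polymerase III and has no poly(A) tail in its mature form. Nearly all of it will be discarded before fragmentation.

Some 7SL reads will probably still appear, because it is so abundant, but they will reflect nonspecific carry-over and any small tailed fraction. Could side-by-side preparation cancel the bias? It helps when comparing polyadenylated transcripts across tissues, but here the loss falls on the numerator alone. Carry-over can also vary between preparations, and with one library per tissue, that variation would look like a tissue difference. Summing gene copies, sequencing deeper and confirming tissue markers cannot recover the discarded molecules.

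The FPKM ratio will therefore fall far below the true molecular ratio, probably by orders of magnitude, with no dependable correction factor. Even the ranking of tissues will be unreliable.

I'll leave 7SL out of the FPKM table and save total RNA from each pool before selection. On those aliquots I'll measure 7SL and beta-actin by random-primed RT-qPCR, using in vitro transcribed RNA standards for both to allow for differences in reverse transcription. The poly(A) libraries remain suitable for the polyadenylated non-coding RNAs.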